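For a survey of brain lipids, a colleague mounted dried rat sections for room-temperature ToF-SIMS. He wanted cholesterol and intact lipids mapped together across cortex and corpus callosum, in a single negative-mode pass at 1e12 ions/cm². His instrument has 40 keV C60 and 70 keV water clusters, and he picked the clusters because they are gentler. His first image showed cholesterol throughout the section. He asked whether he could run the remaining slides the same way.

Keep the water cluster beam and run the remaining slides. Choosing by gentleness goes wrong when it leads someone to use Ar/CO2 instead of C60 for low-dose, positive-mode imaging of dried brain. There, the softer beam gives fewer counts at m/z 369.35 and can nearly lose grey matter. His gentle beam is water, which enhances ionisation and is the preferred choice for negative-mode cholesterol and accompanying intact lipids. C60 would give weak grey-matter cholesterol in this polarity, so there is nothing to gain by switching.

The work can follow the ordinary routine.

First, record deprotonated cholesterol at m/z 385.35 along with the intact lipid peaks of interest, and check the mass calibration as usual.

Second, note the cluster size in the run record. It is set by n = beam energy / (target energy per mass × mean constituent mass). With 70,000 eV, a negative-mode target of 0.35 eV/u and 18 u for water, this comes to about 11,000 molecules per cluster.

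Third, measure the beam current and acquire one pass per section at 1e12 ions/cm². Holding the settings constant keeps the images comparable across the batch.

Fourth, look over each image as it finishes. Cholesterol should be visible across the tissue, as it already was on the first slide.

Fifth, choose about five areas each in cortex and corpus callosum, calculate yield = counts / (dose × area), and average within each region. Use square centimetres for area so that the result is in counts per primary ion.

Finally, report the maps with the beam, polarity and dose. If he wants to interpret the contrast as a concentration difference, he should compare the callosum-to-cortex ratio with independently measured concentrations, as he would with any beam. His acquisition plan is sound as it stands.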